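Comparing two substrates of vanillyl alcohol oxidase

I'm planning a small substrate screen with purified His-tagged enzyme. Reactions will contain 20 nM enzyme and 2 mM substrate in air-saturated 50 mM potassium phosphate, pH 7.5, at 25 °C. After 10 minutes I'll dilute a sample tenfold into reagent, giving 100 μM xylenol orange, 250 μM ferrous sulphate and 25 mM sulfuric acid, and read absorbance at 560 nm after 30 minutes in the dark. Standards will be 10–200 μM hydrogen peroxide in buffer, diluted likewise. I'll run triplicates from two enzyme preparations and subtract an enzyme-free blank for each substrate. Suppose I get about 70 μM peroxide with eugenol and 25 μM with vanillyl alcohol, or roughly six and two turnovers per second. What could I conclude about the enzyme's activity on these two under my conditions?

I'll start with what the peroxide represents. Converting eugenol to coniferyl alcohol and vanillyl alcohol to vanillin each reduces the flavin once and yields one peroxide, so the two readings count the same thing. Dividing 70 and 25 μM by 20 nM and 600 seconds gives 5.8 and 2.1 per second. Both readings lie within the standards, and dilution into acid should stop the enzyme.

I wonder whether one endpoint hides a slowing reaction. At most 3.5% of the substrate is used, and oxygen falls from roughly 250 to 180 μM with eugenol. That decline, or some product inhibition, could put the average modestly below the initial rate. It would probably affect the faster reaction more, so it would understate eugenol's advantage.

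My other concern is that about 200 μM phenol enters the colour reaction, while the standards contain none. Phenols can intercept radicals or reduce ferric iron, changing the colour obtained per peroxide, and an enzyme-free blank only corrects background colour. However, the initial oxidation of ferrous iron by peroxide still occurs, the acid slows phenol oxidation and suppresses its binding to iron, and neither substrate is a strongly chelating catechol. Both also share the same methoxyphenol ring at the same concentration, so I would expect similar effects. The products are only about 7 and 2.5 μM after dilution and do not absorb at 560 nm. Some shift in absolute values is plausible, but erasing the difference would take a nearly threefold bias between these similar compounds. Spiking peroxide into each substrate blank would refine the numbers if needed.

I would conclude that the enzyme oxidises both substrates, and eugenol roughly three times faster, at about six versus two turnovers per second. I would report these as approximate ten-minute average rates at 2 mM substrate in air-saturated buffer, since a single concentration does not establish kcat or specificity constants.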